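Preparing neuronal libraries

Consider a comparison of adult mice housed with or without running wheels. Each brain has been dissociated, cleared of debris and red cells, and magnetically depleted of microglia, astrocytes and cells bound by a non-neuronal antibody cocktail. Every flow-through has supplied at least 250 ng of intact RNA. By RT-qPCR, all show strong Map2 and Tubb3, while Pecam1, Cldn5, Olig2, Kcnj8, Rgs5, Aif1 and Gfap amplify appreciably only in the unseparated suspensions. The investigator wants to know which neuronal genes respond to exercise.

Most people would make standard RNA-seq libraries from these fractions and compare the groups. Here that is the right choice.

A flow-through becomes misleading when poorly labeled endothelial cells or oligodendrocytes pass through the column with the neurons. Their RNA dilutes the neuronal signal, and unequal carryover can resemble gene regulation. Persistent Pecam1 and Cldn5 would justify adding CD31 MicroBeads with the anti-biotin beads, while persistent Olig2 would justify trying anti-O4 depletion before the cocktail.

In these fractions, however, those markers are negligible. Their amplification in the starting suspensions shows that the assays work. Further depletion would add handling and risk losing neurons for little gain. The RNA also comfortably exceeds the roughly 100 ng that standard libraries need.

Prepare all libraries with the same kit, balance the housing groups across batches, and test for differential expression with each mouse as a replicate. Because the cocktail's purity and yield vary among laboratories, keep the same marker and RNA checks for future cohorts.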